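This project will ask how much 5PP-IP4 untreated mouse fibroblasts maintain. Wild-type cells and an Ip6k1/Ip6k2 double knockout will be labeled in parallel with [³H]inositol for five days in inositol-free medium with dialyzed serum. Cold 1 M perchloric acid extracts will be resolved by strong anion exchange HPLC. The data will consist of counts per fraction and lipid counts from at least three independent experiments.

The primary outcome will be the IP6K-dependent signal at the 5PP-IP4 position. Total peak counts would overstate 5PP-IP4 because another species appears to co-elute, although the kinase product can make up most of the peak without any treatment.

The knockout will qualify as a control only if IP6K3, IP7 and IP8 are undetectable. Standards and narrow fractions will define separate windows for 5PP-IP4 and the earlier I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 peak. These windows will never be merged, since a rise in the earlier peak after IP6K loss would offset a fall in the later one.

For each experiment, W and K will denote the lipid-normalized wild-type and knockout counts in the 5PP-IP4 window. We will report W − K as estimated 5PP-IP4, 1 − K/W as its share of the peak, and K as unidentified material. Both estimates will be too low if that material increases in the knockout.

We anticipate a large but incomplete reduction. Support comes from a single human line and separation method, however, and fibroblasts with fewer pyrophosphates may show a smaller one.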